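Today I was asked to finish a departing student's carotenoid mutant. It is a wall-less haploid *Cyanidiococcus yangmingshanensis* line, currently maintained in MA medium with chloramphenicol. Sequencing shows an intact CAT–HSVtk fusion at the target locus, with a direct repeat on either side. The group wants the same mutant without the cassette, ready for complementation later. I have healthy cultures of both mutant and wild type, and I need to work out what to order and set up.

The repeats will do the excision for me, but only in rare cells. My real job is to kill everything else, so the drug matters most. HSVtk makes me think of ganciclovir, which would be fine for *Galdieria*. In *Cyanidiococcus* it only slows carriers a little, for reasons nobody has established, and I could end up with a flask full of the starting strain.

I will order 5-fluoro-2′-deoxyuridine, sold as 5-FdU or floxuridine. The kinase converts it to 5-FdUMP, which blocks thymidylate synthase. I must read the label carefully, since 5-fluorouracil and 5-fluoroorotic acid are different compounds.

First, I will move the cells into MA containing 10 µg/mL 5-FdU, about 41 µM. That means 200 µg in a 20 mL culture. Chloramphenicol stays out, because the cells I want will have lost their resistance.

Second, I will run mutant and wild type side by side, each with an untreated flask. The dose and schedule come from a single haploid background, so I will include 2.5, 5, 20 and 40 µg/mL as well.

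Third, I will examine everything after a week. I am looking for a concentration that kills most of the mutant cells and spares wild type. Slower growth is not enough. If that is all I get at any dose, I will test another HSVtk substrate before giving up on the marker.

Fourth, I will write "do not discard" on the flask that looks dead. Recombinants should grow up at about day 21.

Finally, I will isolate clones and run two PCRs. Flanking primers should give the shorter, excised product, and primers within the cassette should give nothing, with the starting mutant as my positive control. I will also confirm that chloramphenicol stops their growth again. A broken kinase could let a cell survive with the cassette still in place, so survival alone proves too little.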